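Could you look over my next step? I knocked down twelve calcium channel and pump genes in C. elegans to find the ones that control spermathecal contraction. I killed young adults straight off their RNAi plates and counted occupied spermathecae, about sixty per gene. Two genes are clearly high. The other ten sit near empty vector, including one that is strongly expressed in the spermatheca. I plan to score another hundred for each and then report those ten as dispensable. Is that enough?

Put that effort into filming the ten. Occupancy can be normal in freely moving worms even when most transits fail under immobilization, possibly because body movement helps expel embryos. A larger count would carry the same blind spot.

1. Advance your two hits, and begin filming with their paralogs and partners.
2. Hold live young adults on 5% agarose pads with 0.05 µm polystyrene beads. Adjust the mount until controls nearly always complete transit.
3. Capture an early ovulation, preferably the first, by DIC at one frame per second. Stop at exit or 30 minutes.
4. Choose your numbers from (1 − p)^n, the chance that n animals show no failures at a true rate p. Ten animals miss a 30% defect about 3% of the time.
5. Score every unfinished transit as a failure, run Fisher's exact test against identically mounted controls, and compare entry, dwell and exit times.

Drop only genes that pass both assays, allowing for incomplete RNAi. Nobody knows how often counts miss genes, and mounting itself might contribute, so state that any new defect was seen under immobilization.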